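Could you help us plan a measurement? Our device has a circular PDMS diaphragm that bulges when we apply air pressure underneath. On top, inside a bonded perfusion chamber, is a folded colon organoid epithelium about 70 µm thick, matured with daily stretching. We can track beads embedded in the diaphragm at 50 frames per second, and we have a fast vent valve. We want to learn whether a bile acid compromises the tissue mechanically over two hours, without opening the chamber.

Most people would first compare bulge height at a fixed pressure before and after dosing. That mainly measures PDMS stiffness, and the epithelium's share may be too small to see. The speed of deflation is more promising. Tissue can add substantial damping with little stiffness, and a mature layer may make recovery take about half again as long. Experience differs among labs, so establish the effect in your diaphragm with a pilot device.

1. Apply several pressures and calculate steady strain from bead spacing, allowing for curvature. Work within a range where strain is linear in pressure. Bulging membranes can be nonlinear, so you may need small steps about a standing pressure.

2. Before dosing, hold about 10% strain, or less if linearity requires it. Once it settles, drop the pressure abruptly and film for at least five seconds. Your frame rate is ample for recovery lasting around a second, but make sure the beads stay in focus as they descend.

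3. Exclude any instantaneous jump, fit ε(t) = ε_rest + A·exp(−t/τ_c) and examine the residuals. Because you control load, τ_c is a retardation time. Repeat the release to estimate scatter.

4. Add the bile acid and remeasure throughout the two hours. Follow vehicle controls on the same schedule, expecting their times to remain stable.

5. Trypsinize every device for about an hour, confirm that it is bare and measure again. Leave the valve, tubing and pressures exactly as they were. This is your most important control, since it captures both polymer response and pneumatic lag.

6. Report each τ_c against that device's baseline. A decline toward baseline that exceeds variation between releases and devices suggests lost integrity. Check it by imaging junctions in companion cultures.

If healthy and bare devices match, investigate slow venting and tissue maturity before proceeding. The result describes the whole assembly and will not give you the epithelium's Young's modulus.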